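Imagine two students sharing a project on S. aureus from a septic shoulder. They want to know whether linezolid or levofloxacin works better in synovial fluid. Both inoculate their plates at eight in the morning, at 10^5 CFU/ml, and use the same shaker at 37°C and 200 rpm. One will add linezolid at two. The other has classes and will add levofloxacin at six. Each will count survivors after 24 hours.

Will they be comparing only the drugs? At two o'clock, six hours in, the bacteria will probably be in aggregates 5–30 µm across. By about five, there will be clumps you can see. The students have changed the target along with the antibiotic, and either change could affect the result.

Neither target is wrong, because fluid from infected joints can contain both. So each drug should meet each size.

They should first spend a day imaging this isolate in their own plates and fluid lot, starting early and continuing past six hours. Other groups have had mixed results, and my timetable may not be theirs. On the assay day, they add both drugs to separate wells when most cells are in 5–30 µm aggregates and no clumps show. If those wells have already clumped, they restart with a shorter wait. They treat the remaining wells once clumps are visible, taking dispersed baseline counts on both occasions.

Only then can they say whether one drug's advantage holds across sizes.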